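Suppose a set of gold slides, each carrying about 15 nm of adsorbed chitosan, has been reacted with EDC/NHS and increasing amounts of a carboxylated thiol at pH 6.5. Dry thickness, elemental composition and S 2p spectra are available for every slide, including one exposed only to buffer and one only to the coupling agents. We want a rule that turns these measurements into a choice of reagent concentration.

Begin with what the spectrometer adds together, labeled by binding energy in eV:

S(total) = S(162) + S(164) + S(168–169).

The terms are gold thiolate, thiol or disulfide, and oxidized sulfur or MES residue. Grafting increases the second. Thiol that takes chitosan's place on the metal increases the first. Maximizing the sum can therefore reward coating loss.

Next, gold intensity through a uniform film of thickness d varies roughly as exp(−d/λ), with λ a few nanometers. An intact film nearly hides the gold, and a thinning one reveals it. Thiolate is scarce and buried, so it becomes detectable only after those changes begin.

It follows that integrity must be tested first. Discard slides that are thinner than the buffer control, taking rising gold as confirmation, and discard any with thiolate. Subtracting thiolate cannot rescue them, since the remaining sulfur need not be on chitosan.

For the rest, calculate S(164) = S(total) × its area fraction, and take the lowest concentration on the plateau. The displacement mechanism is an inference, which you can test by plotting thickness, gold and thiolate against concentration.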